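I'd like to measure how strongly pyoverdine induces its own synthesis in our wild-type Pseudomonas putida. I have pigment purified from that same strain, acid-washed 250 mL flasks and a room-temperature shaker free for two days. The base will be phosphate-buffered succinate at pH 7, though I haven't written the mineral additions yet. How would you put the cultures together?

The common concern is that an unusable pyoverdine induces synthesis simply by starving cells of iron, but yours is the strain's own.

That does mean that every flask, including the control, holds a potential source of the treatment. An internal supply raises the baseline and makes an outside one look unimportant. Immunologists can overlook a self-reactive T cell receptor for this reason: cells given no antigen already stimulate it, probably by displaying pieces of their own protein.

Your cells will create that background if they run short of iron. Added pyoverdine then eases the shortage, and you could record inhibition by something that can induce.

So choose the iron salt deliberately. In this medium, 2 µM ferric chloride induces strong production, while fresh 2 µM ferrous sulfate can keep it negligible for two shaken days without a chelator. That is an empirical finding from one strain, so run both salts.

Make the medium without iron, and add pyoverdine at 0, 1, 5 and 10 µM, ready to bind the metal before it precipitates. Then dissolve 27.8 mg of ferrous sulfate heptahydrate in 100 mL, filter at 0.2 µm, and immediately add 100 µL per 50 mL culture. Inoculate lightly, and subtract the dose from the final pyoverdine concentration. If your ferrous control makes appreciable pigment, titrate iron to the lowest level that represses it.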